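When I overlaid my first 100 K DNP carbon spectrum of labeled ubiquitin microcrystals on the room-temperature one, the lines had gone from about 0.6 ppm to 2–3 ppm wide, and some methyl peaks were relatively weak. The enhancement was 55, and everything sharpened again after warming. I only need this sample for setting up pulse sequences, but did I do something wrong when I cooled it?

No, this is what a healthy protein sample looks like at 100 K. An enhancement of 55 is plenty for setup work, and the lines sharpening on warming is good evidence that the crystals survived.

At room temperature, side chains, loops and surrounding water move quickly enough to average their chemical shifts. Freezing traps each molecule in a slightly different conformation, so carbon lines of 2–3 ppm are common however carefully you cool. The methyls are weak because their rotation slows to rates that interfere with proton decoupling and cross polarization. Each has its own rotational barrier, which is why some suffer more than others.

Go ahead and use the sample, optimizing on the carbonyl and alpha carbon signals. Let the temperature settle with the microwaves on, retune, and calibrate pulses, CP and decoupling there, since room-temperature power levels won't transfer reliably. A CP contact of about 1 ms is a sensible start, and a recycle delay of 1.3 times the measured proton buildup time gives the best sensitivity. Judge decoupling by the signal surviving a spin echo of 5–10 ms, because these linewidths will barely respond to it.

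Keep the rotor at −80 °C between sessions, and note today's enhancement, buildup time and microwave power so that it can double as a check on the instrument.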